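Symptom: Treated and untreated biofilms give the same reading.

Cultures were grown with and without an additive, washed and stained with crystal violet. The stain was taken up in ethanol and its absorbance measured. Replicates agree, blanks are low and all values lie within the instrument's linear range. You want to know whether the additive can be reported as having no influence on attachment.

Put 10% (v/v) acetic acid into the same drained vessels and measure what else comes out. Use the volume you used for ethanol, and treat all groups, whether or not they look purple. Allow one hour, then read at 570 nm against acetic acid. Repeat across the whole set if stain is still visible.

An additive can alter a biofilm's density or composition, and with it the proportion of dye that ethanol releases. Extra staining may then stay on the wall, where no check on the liquid can find it.

Report both fractions. If treated vessels yield more dye in acid, the first reading understated their staining relative to controls. To obtain totals, convert each fraction to mass using standards in its own solvent before adding them. If recovery in ethanol is almost complete or the same across groups, the original comparison stands, although "no effect" still requires a confidence interval that excludes meaningful differences.

If the vessels were discarded, repeat the assay or limit your claim to ethanol-extractable dye.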